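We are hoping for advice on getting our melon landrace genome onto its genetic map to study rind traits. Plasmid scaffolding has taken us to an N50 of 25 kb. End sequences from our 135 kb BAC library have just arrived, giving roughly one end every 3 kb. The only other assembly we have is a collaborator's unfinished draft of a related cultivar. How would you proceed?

Most people would load the BAC pairs straight away. Despite their density, inserts five times your scaffold length skip neighbors, producing interleaved chains that inflate the assembly.

Start with your collaborator's draft, provided it was built independently and genetic maps support collinearity. Although unfinished, it will span many of your breaks. Align it, keep unique anchors, and link your scaffolds that follow one another on a single draft scaffold, requiring two supporting observations per link. Adopt its order and orientation without importing bases. Only then add BAC pairs and anchor to the map.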